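Dear colleague,

Two days after a course of tamoxifen to delete a gene, a mouse testis can be full of sperm precursors lacking its protein. If they need that protein, they soon die, and later sections show mostly cells that escaped deletion. The wider point is that an upheaval can remove its own traces.

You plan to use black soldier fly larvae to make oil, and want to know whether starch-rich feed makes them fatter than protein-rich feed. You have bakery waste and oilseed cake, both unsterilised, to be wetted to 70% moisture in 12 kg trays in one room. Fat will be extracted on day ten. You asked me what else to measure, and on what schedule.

Your outcome comes at the end of a process that alters its own surroundings. Whatever flares and settles along the way will be understated if you wait until then to look. A spell of heating resembles those short-lived deficient cells, and a cooled tray resembles the deceptively normal section. You might credit starch with a difference in fat that temperature helped to produce, though I can't tell you its size or direction.

The mouse worker can find one good collection day. You need the full history, because substrates self-heat on different schedules and may be more than 20 °C apart before finishing alike. Starting at setup, measure core temperature and pH in every tray at least daily, and weigh a larval sample. Compare when each diet peaks and how long it stays hot. If they differ, repeat both with and without cooling, at the same ration, moisture and density, and confirm that the cooled curves match before attributing the fat to nutrients.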